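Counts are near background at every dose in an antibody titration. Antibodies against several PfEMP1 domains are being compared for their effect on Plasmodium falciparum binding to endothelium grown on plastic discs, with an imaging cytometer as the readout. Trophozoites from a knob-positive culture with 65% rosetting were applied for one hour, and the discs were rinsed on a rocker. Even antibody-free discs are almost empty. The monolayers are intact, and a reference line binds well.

The telling detail is the 65% rosetting. These trophozoites arrive surrounded by red cells, which probably prevents endothelial contact. Magnetic enrichment merely trades rosettes for nonbinding aggregates, and heparin may inhibit the adhesion being measured.

Restart from synchronized, unpurified rings, which reach the surface before rosettes develop. Cover the discs with a suspension at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium. Coculture overnight at 37°C with 5% CO₂, and confirm pigmented trophozoites by smear.

Stop using the rocker, since the cells adhere only weakly. Mount the discs cell side down, clear of the dish bottom, in warm, bicarbonate-free RPMI at pH 7.2. Allow 30 minutes for free cells to sink, then fix and image.

If binding appears, also test whether each antibody reverses it within an hour, as overnight exposure may not distinguish domains.

This fix derives mostly from a single line, and outcomes differ among laboratories. Before repeating the titration, verify it on antibody-free discs using both starting stages and equally washed positive and negative controls.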